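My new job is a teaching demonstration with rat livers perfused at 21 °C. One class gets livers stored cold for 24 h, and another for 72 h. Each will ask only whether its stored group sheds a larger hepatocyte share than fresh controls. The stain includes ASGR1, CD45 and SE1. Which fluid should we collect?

Mistaking leukocytes or endothelium for hepatocytes is the usual fear, but CD45 and SE1 exclude them. The convenient sample is the first effluent, which makes me pause, because an early catch of intact cells can underrate heavy damage, possibly through lysis or late release. Here it can put 72 h livers well below 24 h livers, and ranking those requires perfusate accumulated over three hours of recirculation.

To mislead us, though, that reversal needs a comparison between the two stored groups, and neither class is making one. Fresh livers give around a tenth of a percent, while even the depressed 72 h share is several percent. Both classes should see the right direction in their group averages, though the 72 h share varies widely between livers, so that class will need several and may find the gap less convincing.

I'll use the first 100 ml. We'll spin at 200 g and stain within an hour, then compare each stored group's hepatocyte percentage with that of its fresh controls.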